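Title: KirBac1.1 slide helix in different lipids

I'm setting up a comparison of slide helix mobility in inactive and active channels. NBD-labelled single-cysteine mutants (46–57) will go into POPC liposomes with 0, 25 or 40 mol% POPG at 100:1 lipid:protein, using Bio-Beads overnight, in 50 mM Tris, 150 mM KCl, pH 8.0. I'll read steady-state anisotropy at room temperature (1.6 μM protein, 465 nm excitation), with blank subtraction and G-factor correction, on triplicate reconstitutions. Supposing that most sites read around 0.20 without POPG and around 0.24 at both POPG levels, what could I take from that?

As detergent leaves overnight, each channel settles into either POPC, which supports little activity, or a membrane containing activating anionic lipid. POPG remains present during measurement, so there is no transient stimulus to wear off. Cysteine substitution and NBD could impair gating at individual slide helix positions, but a few disabled mutants would hardly produce a shared lipid response across most sites.

Once excited, NBD has a few nanoseconds to rotate before emitting. The channel and liposome barely turn in that time, so depolarisation mainly reports local motion. A shorter lifetime would nevertheless raise anisotropy without any change in mobility. With a limiting anisotropy of roughly 0.35 to 0.40, the Perrin relation requires a lifetime drop of about 35 to 40% to turn 0.20 into 0.24. NBD can change that much on becoming substantially more hydrated, so individual sites deserve caution. A similar drop around most of the helix is less likely, especially as anionic lipid should favour membrane association. It should also show up as markedly dimmer, probably red-shifted emission in the same samples.

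The reasonable reading is that the slide helix region is more motionally restricted in activating, POPG-containing membranes, with the effect levelling off by 25 mol%. At unchanged lifetime, the apparent rotational correlation time is roughly 1.5 to 1.6 times longer, although lifetime measurements are needed to quote that figure. The result describes nanosecond motion of the probe and its local segment, and does not establish that the restriction causes opening.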